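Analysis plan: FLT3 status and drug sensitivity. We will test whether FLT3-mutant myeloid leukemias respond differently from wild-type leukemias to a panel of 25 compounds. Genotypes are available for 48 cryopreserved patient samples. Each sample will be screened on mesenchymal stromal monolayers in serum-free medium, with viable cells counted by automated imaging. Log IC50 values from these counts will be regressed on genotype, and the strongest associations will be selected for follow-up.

Every sample will be plated in stroma-conditioned medium, since leukemia cells in fresh medium can dislodge the monolayer, corrupting counts and obscuring or mimicking genotype effects. Screening medium left on separate stromal cultures for three days will be centrifuged and used immediately, undiluted, to suspend the cells. This suspension will join the existing medium as one third of the final volume. Strongly detached screens will be repeated before regression. We expect less detachment and unchanged potencies, but because the evidence is limited, we will check several samples in both media, comparing intact layers.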